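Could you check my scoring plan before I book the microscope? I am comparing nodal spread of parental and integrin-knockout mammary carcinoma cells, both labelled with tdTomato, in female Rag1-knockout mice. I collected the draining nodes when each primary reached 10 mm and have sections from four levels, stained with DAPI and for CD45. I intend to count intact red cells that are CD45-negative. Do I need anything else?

Most people would start by counting tdTomato-positive, CD45-negative cells, and here that is right. The rule fails in immunocompetent hosts, where CD45-negative follicular dendritic cells retain reporter, apparently in immune complexes, regardless of metastasis. Your Rag1-knockout mice have no mature B cells, antibodies or mature follicular networks, so adding CD21/35 and IgD would gain you nothing.

Go ahead with coded slides and a preset cutoff. Require a nucleus and reporter-filled cytoplasm, since macrophages still ingest tumour debris. Your primaries are already size-matched, so compare the groups directly.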